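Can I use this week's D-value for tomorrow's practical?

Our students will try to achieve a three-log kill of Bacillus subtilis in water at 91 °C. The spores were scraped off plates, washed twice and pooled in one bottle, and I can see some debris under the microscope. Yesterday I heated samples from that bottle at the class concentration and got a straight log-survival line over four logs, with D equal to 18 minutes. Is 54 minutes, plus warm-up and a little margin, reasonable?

Multiplying D by the required logs is the standard calculation, and it can fall short when D was obtained with purified spores but the spores being treated are crude. Lightly washed material, especially from plates, takes longer to kill with wet heat. However, you measured the very bottle your students will use, so its extra resistance is already included in your 18 minutes. Your line also stays straight beyond the target. Go ahead with 54 minutes at temperature plus your margin, timing from when the slowest tube reaches 91 °C.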